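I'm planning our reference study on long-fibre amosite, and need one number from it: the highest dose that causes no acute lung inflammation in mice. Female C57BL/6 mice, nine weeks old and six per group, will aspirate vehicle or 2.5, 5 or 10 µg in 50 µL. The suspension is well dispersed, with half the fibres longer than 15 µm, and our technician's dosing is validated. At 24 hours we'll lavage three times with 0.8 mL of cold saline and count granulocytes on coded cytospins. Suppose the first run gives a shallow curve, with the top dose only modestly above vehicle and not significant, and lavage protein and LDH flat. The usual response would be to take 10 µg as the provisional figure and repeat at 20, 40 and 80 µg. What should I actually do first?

A weak response could mean the fibres never arrived, but validated dosing and a well dispersed suspension make that unlikely. With half the fibres longer than 15 µm, I can't blame a harmlessly short preparation. Twenty-four hours is a reasonable time for neutrophils, and coding protects against scoring bias. Six mice give limited power, though, so a modest, nonsignificant rise would not establish that 10 µg does nothing.

What my cytospins actually count is granulocytes that are free in the airspaces and come out in cold saline. A low count could mean that few were recruited, or that recruited cells stayed behind. Long fibres tend to lodge around terminal bronchioles and alveolar duct bifurcations, where cells can adhere to fibres they cannot engulf, collect in the interstitium or plug small airways. More fibre could then mean both more inflammation and poorer recovery, giving a shallow curve. That is only a risk, but it follows from this particular material.

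Do flat protein and LDH rule it out? They argue against widespread leakage and cell death, but they come from the same fluid, in which small foci would be diluted or poorly sampled. Escalating to 20, 40 and 80 µg would probably give a significant count eventually, yet it would only locate the dose at which lavage turns positive. If the tissue is already inflamed at 10 µg, all those animals would be dosed in the wrong range.

I would therefore hold off on both the provisional figure and the escalation, and first examine lung histology at 24 hours after vehicle and the existing doses. I'd use unlavaged, inflation-fixed lungs, scored blind for granulocytes around deposited fibres. Lesions would send the search downward, while clean tissue at 10 µg would justify going up. I can't predict which I'll find, but I'm confident that lavage alone cannot support this number.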